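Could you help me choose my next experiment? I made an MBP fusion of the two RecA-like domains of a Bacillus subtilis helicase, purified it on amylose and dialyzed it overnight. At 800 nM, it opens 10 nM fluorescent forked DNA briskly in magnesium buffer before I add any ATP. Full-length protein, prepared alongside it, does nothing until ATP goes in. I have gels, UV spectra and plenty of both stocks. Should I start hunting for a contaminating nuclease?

First test whether the fusion brought its own nucleotide. A core can apparently retain some through overnight dialysis even when full-length protein does not, so parallel preparation settles nothing.

Compare A260/A280 in your buffer-blanked spectra. Clean protein reads about 0.6, while a value near 1 suggests nucleotide or nucleic acid. Dialyze further until the ratio settles near 0.6, then assay old and new samples at matched concentrations, with and without ATP. A newly acquired ATP requirement supports carryover, though indirectly. Pursue nucleases or passive melting if activity without ATP survives depletion.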